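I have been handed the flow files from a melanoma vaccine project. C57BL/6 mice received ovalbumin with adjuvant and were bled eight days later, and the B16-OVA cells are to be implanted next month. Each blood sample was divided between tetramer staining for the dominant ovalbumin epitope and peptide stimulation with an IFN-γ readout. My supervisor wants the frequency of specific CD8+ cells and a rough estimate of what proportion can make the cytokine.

These are circulating cells responding to a foreign protein, in mice that have no tumor yet. That settles whether I can use tetramer as my denominator.

I would distrust it for cells taken from a tumor shortly after vaccination against a self antigen. There, low receptor density or affinity can apparently defeat staining while a large peptide dose still elicits weak IFN-γ, which inflates the ratio. My mice have no tolerance to ovalbumin to remove their high-affinity clones, and no tumor environment is acting on the cells. I can expect them to bind tetramer well.

So I will do the ordinary analysis. I will express both readouts as percentages of live CD8+ cells, keeping the CD8-dim responders in the gate. I will subtract control staining from the tetramer value and the no-peptide background from the cytokine value. Then I will divide the IFN-γ percentage by the tetramer percentage and multiply by 100 for each mouse. Because the readings come from separate tubes, I will label the result an estimate, which is what was requested.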